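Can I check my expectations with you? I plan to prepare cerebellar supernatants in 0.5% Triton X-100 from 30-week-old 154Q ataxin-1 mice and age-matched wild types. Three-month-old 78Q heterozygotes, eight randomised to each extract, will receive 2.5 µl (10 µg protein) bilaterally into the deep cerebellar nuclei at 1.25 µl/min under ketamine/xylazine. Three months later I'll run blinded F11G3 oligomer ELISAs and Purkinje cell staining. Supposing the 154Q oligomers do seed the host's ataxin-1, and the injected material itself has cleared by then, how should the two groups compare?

If the oligomers seed, I'd expect the mice given 154Q extract to have a higher F11G3 signal than those given wild-type extract. With the inoculum cleared, that excess would be oligomer made from the host's own protein. The controls probably won't read zero, since they express expanded ataxin-1 themselves.

What gives me a moment's pause is the injection. Putting 2.5 µl containing Triton into the deep nuclei over two minutes will cause some local damage, and stress could plausibly encourage aggregation in a predisposed mouse. Could that pass for seeding? It would have to affect the 154Q group more, and both groups get the same needle, volume, rate, detergent, protein load and anaesthetic, with random allocation. Any oligomer caused by the procedure should therefore appear in both. You're also measuring three months later, long after the acute injury has settled. It might lift the shared baseline, but it wouldn't create a gap between the groups.

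In the sections, I'd expect more oligomer-positive Purkinje cells after 154Q extract, most plausibly among those projecting to the injected nuclei. That needn't mean fewer Purkinje cells, because oligomers can accumulate well before neurons die. I can't predict the fold change from this information.

So I think your expectation holds. The 154Q recipients should have more oligomer, and the wild-type extract group is the right comparison for attributing that increase to the diseased extract.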